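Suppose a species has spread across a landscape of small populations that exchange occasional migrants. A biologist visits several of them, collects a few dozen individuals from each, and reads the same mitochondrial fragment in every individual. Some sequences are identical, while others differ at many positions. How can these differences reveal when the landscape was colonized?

Two lineages separated for t generations accumulate about 2μLt differences, where μ is the mutation rate per base per generation and L is fragment length.

Traced backward, neighbors either meet in a recent local ancestor, giving roughly zero differences, or wander apart until the expansion gathers them among its founders. This gives a peak near τ = 2μLt. Hence years = mode × g/(2μL), with g years per generation.

If several lineages pass through those founders without meeting, they may converge at an earlier expansion, producing another peak. Chance determines each population's share of these lineages, and therefore which peak dominates.

The single spatial expansion model has only one nonzero peak to place. It tends to choose the dominant one and can escape rejection, so one history yields conflicting dates.

It follows that you should overlay fits on local histograms, pool populations unseparated by major barriers, and verify that pooled peaks recur locally. If two do, compare the data with 1,000 spatial simulations each of one and two expansions before dating the peaks separately. Secondary contact also brings deep lineages together, so check the interpretation with nuclear loci.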